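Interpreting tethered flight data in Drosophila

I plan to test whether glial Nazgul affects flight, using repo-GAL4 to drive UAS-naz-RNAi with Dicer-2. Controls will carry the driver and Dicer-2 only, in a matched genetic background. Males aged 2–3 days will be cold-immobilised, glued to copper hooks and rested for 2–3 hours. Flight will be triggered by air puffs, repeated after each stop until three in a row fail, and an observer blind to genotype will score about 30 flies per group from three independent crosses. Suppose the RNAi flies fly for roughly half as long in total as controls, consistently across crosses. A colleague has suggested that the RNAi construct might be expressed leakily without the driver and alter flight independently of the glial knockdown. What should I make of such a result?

Your colleague's suggestion is possible, since UAS constructs can have some basal expression and your controls do not carry the hairpin. To explain this result, though, a single undriven copy would have to silence enough naz, or something else, to halve flight time. Basal expression is usually far below GAL4-driven expression, and if your Dicer-2 is UAS-controlled, its boost is also confined to glia. A dominant effect of the insertion site is similarly unlikely to be this large in a matched background. Flies carrying the RNAi construct without the driver would test both possibilities cheaply, and I would expect them to fly about as long as your controls.

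A separate question is whether the driven hairpin silences another glial transcript. That is not the likeliest explanation if it has no substantial predicted off-target matches, but a driverless control cannot address it. A second, non-overlapping hairpin would be the most useful confirmation that naz is the relevant gene.

I would read a consistent halving as good evidence that glial naz knockdown reduces sustained flight, with leakiness an unlikely explanation. Go ahead as planned, adding the driverless group if convenient. Analyse bout number and bout length as well as total time, since your protocol combines the readiness to restart with the ability to keep flying. Because repo-GAL4 is active through development, the result would support a glial requirement for Nazgul in normal flight without establishing whether it acts during development or in the adult.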